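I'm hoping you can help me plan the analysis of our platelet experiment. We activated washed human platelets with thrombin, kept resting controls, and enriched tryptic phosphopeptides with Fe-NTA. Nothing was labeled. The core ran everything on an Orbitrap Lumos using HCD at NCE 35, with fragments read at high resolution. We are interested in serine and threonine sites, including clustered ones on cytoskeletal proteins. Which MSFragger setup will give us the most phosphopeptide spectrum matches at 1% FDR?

The choice that matters most is to run a fully labile search, in which phosphate appears only as a mass offset. Under your conditions, most phosphates are gone by the time the fragments are measured. The standard variable modification search expects them to be attached, and switching should bring you something like a third more matches.

Please don't keep variable phosphate as a backup for your clustered sites. Once the phosphates have left, a summed offset is enough to find the sequence, and the intact forms offer little extra evidence. Such a hybrid would do about equally well at NCE 25, but at your energy I'd expect offsets alone to come out roughly 15% ahead.

Here is the plan.

1. Untick phosphorylation in the variable modification table.
2. Choose labile mode and supply 0, 79.96633, 159.93266 and 239.89899 as offsets on S, T and Y. This allows up to three phosphates.
3. Switch on delta mass localization and enter a fragment remainder of −18.01056, the net shift left after phosphoric acid departs.
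4. Put nothing in the diagnostic ion or peptide remainder boxes.
5. Make sure neutral loss removal stays on, as routine water loss produces the same shift.
6. Set mass shifts to be reported as variable modifications, rescore with Percolator and apply your 1% FDR cutoff.
7. Send the results to PTMProphet in lability mode, because the search alone cannot resolve your multiple sites. Do not include the phosphoric acid neutral loss at this stage, or water losses could be taken as evidence for a position.

The evidence for those margins is narrow, and it concerns identifications rather than correct site placement. To see what you gain, also search one representative platelet run with conventional and hybrid settings, keeping the FDR and three-phosphate limit fixed. Tally distinct peptides and well-localized sites, which may rise much less than spectra do, and examine a handful of new matches for solid backbone and remainder ions.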